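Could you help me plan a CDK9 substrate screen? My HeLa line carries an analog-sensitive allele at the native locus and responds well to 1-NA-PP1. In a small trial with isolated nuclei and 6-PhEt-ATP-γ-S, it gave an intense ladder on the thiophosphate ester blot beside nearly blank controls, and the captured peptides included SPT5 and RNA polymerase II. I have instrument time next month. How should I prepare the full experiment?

Use the line as it is. A knock-in can respond to inhibitor yet label too faintly for mapping, and the remedy then is to express more analog-sensitive kinase and check that it binds its partner. Your trial already shows strong, specific labeling and known substrates. Adding CDK9 would cost time and invite nonphysiological targets.

1. Grow at least two replicates, each sufficient for about 1 mg of nuclear protein. Also prepare wild-type nuclei to receive analog and knock-in nuclei to receive ordinary ATP.
2. Swell the cells for 15 minutes on ice in 10 mM HEPES pH 7.4, 10 mM KCl and 2 mM MgCl₂ with protease inhibitors.
3. Dounce, spin through 30% sucrose at 1,000 × g for 10 minutes, and wash the nuclei three times.
4. Resuspend them in 2 mL of that buffer containing 0.5 mM MnCl₂ and 100 µM analog, with no competing ATP or GTP. Rotate for two hours at 30°C and pellet. These are workable conditions rather than proven optima, so keep your trial conditions wherever they differ.
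5. Treat an aliquot of each sample with p-nitrobenzyl mesylate and repeat your blot to make sure the signal survived scaling up.
6. Digest the remaining, unalkylated material with trypsin, capture the thiophosphopeptides as before, and run the mass spectrometry.
7. Accept sites that occur in all experimental replicates and in no negative control.
8. Look for SPT5 and polymerase II again. Search the noncanonical repeats of the polymerase tail, since trypsin does not cut the consensus repeats.

Afterward, see which candidates lose phosphorylation in cells treated with 1-NA-PP1, and test the ones you care most about with purified CDK9 and cyclin T1. A protein missing from your list may still be a substrate.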